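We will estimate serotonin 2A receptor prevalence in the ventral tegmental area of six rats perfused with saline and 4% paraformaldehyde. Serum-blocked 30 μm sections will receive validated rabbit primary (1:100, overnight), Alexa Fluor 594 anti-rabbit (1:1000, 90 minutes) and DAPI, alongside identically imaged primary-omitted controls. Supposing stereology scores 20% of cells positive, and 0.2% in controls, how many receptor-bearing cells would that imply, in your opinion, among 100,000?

The most informative detail is the 0.2% positive rate in the primary-omitted sections. Aldehyde-fixed brain can fluoresce by itself, lipofuscin can appear in the red channel, and a secondary antibody can stick where there is no primary. Any of these could make a cell look receptor-positive.

For those sources to matter, they would have to push a substantial share of cells over the scoring threshold. The controls measure exactly that, because they share the fixation, secondary antibody and imaging settings. They yield about 2 positive cells per 1,000, compared with 200 per 1,000 in fully stained sections. This background therefore accounts for only about one in a hundred positive calls. Recognition of the correct protein rests on the primary antibody, which is already validated.

Among 100,000 cells, you would score 20,000 as positive, of which about 200 would be expected from background. Subtraction leaves 19,800, or 19.8%. That adjustment is likely to be well below both the stereological sampling error and the variation among six rats, so it has no bearing on the interpretation. Calculate the confidence interval from the six animal-level percentages, and describe the denominator as all DAPI-stained cells.

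The result implies about 19,800 serotonin 2A receptor-bearing cells per 100,000 in the ventral tegmental area, which is reasonably reported as roughly 20,000, or one in five.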